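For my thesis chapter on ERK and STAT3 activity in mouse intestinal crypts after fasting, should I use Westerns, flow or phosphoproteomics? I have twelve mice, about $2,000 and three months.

Use Westerns. Both targets have excellent antibodies, and six fed versus six fasted mice should fit your time and budget. Allow roughly $1,400 for antibodies against phospho-ERK1/2 (Thr202/Tyr204), phospho-STAT3 (Tyr705) and both total proteins, leaving the rest for consumables.

The main risk is phosphorylation changing during crypt isolation. Take the same intestinal segment each time, flush with ice-cold PBS, scrape off the villi, and release crypts in 5 to 10 mM EDTA on ice for 20 to 30 minutes. Keep fluoride and orthovanadate present throughout, then lyse immediately in hot SDS buffer. Practice on spare tissue first, and harvest at the same time of day, alternating groups.

Load about 20 µg per lane, block in 5% BSA, and normalize each phosphoprotein to its total. All twelve samples fit on a 15-well gel with a ladder and a positive control. Cells treated with IL-6 are useful for STAT3, whose basal signal can be faint.

Fix an adjacent piece of intestine immediately from every mouse. Staining it shows where the signal sits and gives you a fallback if isolation erases it.

Phospho-flow is better if you specifically need stem versus Paneth cell measurements, but single-cell dissociation disturbs these pathways. Phosphoproteomics suits discovery, would probably exceed your budget, and can miss the STAT3 tyrosine site.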